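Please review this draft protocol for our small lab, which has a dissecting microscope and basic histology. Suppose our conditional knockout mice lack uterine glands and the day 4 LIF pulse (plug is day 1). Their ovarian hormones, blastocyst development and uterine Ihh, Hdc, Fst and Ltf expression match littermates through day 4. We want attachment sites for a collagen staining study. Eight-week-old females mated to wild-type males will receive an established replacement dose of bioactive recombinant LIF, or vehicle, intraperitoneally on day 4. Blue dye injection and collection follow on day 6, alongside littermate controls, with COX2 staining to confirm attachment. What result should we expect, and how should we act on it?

The prediction depends on whether the missing glands supply anything besides LIF that is needed for attachment. Normally, the day 4 oestrogen rise induces glandular LIF, which acts on the luminal epithelium to permit attachment that night. Without it, blastocysts remain unattached, so vehicle-treated knockouts should show no blue bands.

One risk is that the uterus is unreceptive for a separate reason. Normal ovarian hormones and blastocyst development argue against endocrine or embryonic failure, while matching Ihh, Hdc, Fst and Ltf expression indicates preserved progesterone responses without excess oestrogen action. Four markers cannot prove receptivity, but they give no sign of a second defect. Delivery is also unlikely to be limiting. The responding cells are luminal, so they do not depend on glands being present, and systemic LIF at an established dose can substitute for the natural pulse.

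A more substantial concern is that other glandular secretions support decidual growth and embryo survival. As recalled, LIF-treated glandless mice do implant but lose their pregnancies over the following days. Collection on day 6 should precede overt loss, although decidualisation may already be reduced. That would affect what the collagen pattern means, since these remain glandless implantation sites, but it would not prevent their collection.

Finally, blue dye reports vascular permeability and does not itself prove attachment. COX2 staining around the embryo in sections addresses this, and the vehicle and littermate groups distinguish rescue from spontaneous attachment or technical failure. All of this is within reach of a dissecting microscope and basic histology.

The expected result is therefore blue, COX2-positive attachment sites in littermates and LIF-treated knockouts, possibly smaller in the latter, and none in vehicle-treated knockouts. The risk of obtaining no usable sites is low. Proceed as drafted and use the confirmed day 6 sites for collagen staining.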